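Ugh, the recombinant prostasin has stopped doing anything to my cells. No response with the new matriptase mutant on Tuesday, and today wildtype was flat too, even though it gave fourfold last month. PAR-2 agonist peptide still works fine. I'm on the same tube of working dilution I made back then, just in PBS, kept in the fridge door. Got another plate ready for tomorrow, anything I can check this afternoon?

Your working dilution has most likely died, since dilute prostasin in plain PBS sticks to plastic and loses activity over a month. The peptide response clears PAR-2 and the readout, but not matriptase expression.

1. Compare the old dilution, freshly diluted stock and buffer using 50 to 100 micromolar fluorogenic prostasin substrate in Tris, pH 9, for an hour. Include trypsin as a positive control.
2. If both prostasin samples work, blot spare transfected cells for matriptase and check for changed DNA preps or HAI-1 ratios.
3. If only trypsin works, try an untouched aliquot or reorder.

Even without substrate, go ahead tomorrow with a fresh dilution, testing the old one alongside on wildtype. From now on, dilute on the day with 0.1% protease-free BSA and keep single-use stock aliquots at -80°C.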